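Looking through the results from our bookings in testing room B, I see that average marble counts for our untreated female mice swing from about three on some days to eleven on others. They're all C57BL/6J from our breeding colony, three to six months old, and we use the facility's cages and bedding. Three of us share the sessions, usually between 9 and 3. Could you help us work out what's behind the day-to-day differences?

My first suspect is how each of you prepares and scores the cages. Plot existing counts by tester, start time and bedding batch, then check these in order:

- Bedding depth and packing strongly affect counts. Use a measured 5 cm of one type, leveled identically, and ask whether the facility's supply varies.
- Scoring and handling may differ. Score the same photographs independently, counting marbles at least two-thirds covered, and agree on one handling method.
- Room conditions may change. Check bookings for noisy work or rats, fix the lighting, and use a two-hour testing window after 30 to 60 minutes of acclimation.

Estrous stage is less likely to shift whole sessions unless you test only a few mice. Meanwhile, include controls in every session and put day in your analysis.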